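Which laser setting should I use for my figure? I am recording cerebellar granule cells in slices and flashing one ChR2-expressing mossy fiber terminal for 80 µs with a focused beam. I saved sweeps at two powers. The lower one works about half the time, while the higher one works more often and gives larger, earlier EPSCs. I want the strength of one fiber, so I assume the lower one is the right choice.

Two powers cannot settle it, because bigger successes need not mean extra fibers. Close to threshold, one illuminated terminal can give mini-like currents with long, variable delays, only around two-fifths of its normal output. Add more levels for each terminal, then report the lowest at which success amplitude and failure rate are both flat and jitter is low. Single-fiber selectivity should come from spot size, so verify that responses disappear about one diameter away. Experience varies among labs, and the full series will show whether this applies to granule cells.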